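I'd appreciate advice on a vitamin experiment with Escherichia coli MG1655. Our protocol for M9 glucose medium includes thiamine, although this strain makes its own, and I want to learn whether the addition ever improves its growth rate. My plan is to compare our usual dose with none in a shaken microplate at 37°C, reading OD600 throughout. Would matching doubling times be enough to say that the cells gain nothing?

They would support that statement only at 37°C. Testing at the optimum can miss a vitamin's benefit, as it does with Staphylococcus aureus JE2 in biotin-depleted Tris minimal succinate. That strain shows no detectable response to 4 nM biotin at 37°C, but its doubling time drops by roughly a third at 30°C. Labs disagree even on that result, and it may not carry over to thiamine or E. coli. A temperature below the optimum is the first thing to try, and you should check it in your own system.

Prepare one batch of M9 without thiamine and supplement half. Wash an overnight culture to limit carryover, then use the same dilute suspension for every well. Run both media in triplicate at 30°C and at 37°C, reading every 15 minutes and allowing the cooler plate longer.

Plot the natural log of blank-corrected OD600 against time, and divide ln 2 by the exponential slope to get each doubling time. Compare the media within each temperature, and keep thiamine for whichever conditions it reproducibly speeds up.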